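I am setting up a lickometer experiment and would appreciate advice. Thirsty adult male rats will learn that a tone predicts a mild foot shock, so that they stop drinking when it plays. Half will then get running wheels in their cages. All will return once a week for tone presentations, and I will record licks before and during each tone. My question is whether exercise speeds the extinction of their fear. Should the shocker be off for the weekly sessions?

Yes, turn it off for both groups in every weekly session. Extinction is the fading of a learned response when the tone no longer predicts shock, so further shocks would undo the process you want to measure.

Removing shock needs more care when licking is used to diagnose tinnitus. There, an animal is called positive for licking in silence above a baseline cutoff, and limited evidence shows that even unexposed rats cross it in spaced, shock-free sessions. Daily tinnitus testing therefore keeps a mild, capped shock, with shams treated identically. In your experiment, the return of licking is itself the outcome, and no diagnosis hangs on a baseline cutoff.

For each presentation, divide licks during the tone by the sum of those licks and licks in an equally long period just before it. Zero means complete suppression, and 0.5 means none. Check that the groups start with similar suppression and drink similarly before the tone.

Go ahead with shock-free sessions on one shared timetable, and compare how quickly that ratio rises in the two groups.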